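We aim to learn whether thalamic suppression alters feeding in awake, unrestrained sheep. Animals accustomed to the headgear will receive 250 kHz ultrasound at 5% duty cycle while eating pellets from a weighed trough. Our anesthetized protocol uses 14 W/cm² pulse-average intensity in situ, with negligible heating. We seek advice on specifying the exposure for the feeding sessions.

Review. The only dosing information comes from a state in which behavior is switched off, yet behavior is the endpoint. A stimulus can be physically harmless and still interrupt whatever an alert animal is doing. At 14 W/cm², most awake sheep are likely to shake their heads or start, even when used to the equipment. The cause is unknown. An interrupted meal would then be misread as thalamic control of appetite.

The applicants should specify a procedure for finding each sheep's dose, because the anesthetized value overestimates tolerance. Give a ten-second test sonication, lower the intensity after any reaction, and retest until the animal ignores it. Plan on about 5 W/cm². That still permits detectable motor suppression, though an effect on feeding remains to be shown. Compare intake against off-target sonication at the same individual intensity.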